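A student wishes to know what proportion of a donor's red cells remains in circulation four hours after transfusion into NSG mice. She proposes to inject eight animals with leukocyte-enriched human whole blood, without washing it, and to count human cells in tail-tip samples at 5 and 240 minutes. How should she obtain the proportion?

Dividing the second count by the first can mislead, since this preparation can produce rising frequencies for 2–4 hours, possibly through the return of sequestered cells or an initial undercount. Leukoreduced packed red cells offer a workable alternative because they show no rebound. Even they are partly lost by 5 minutes, so that sample does not represent the whole dose.

She should use the packed cells, add a baseline bleed at 2 minutes, and report 100 × four-hour frequency ÷ baseline frequency as relative survival, accompanied by the raw values.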